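Inside one mouse spleen, mutant and normal B cells divide side by side, with the normal cells serving as the baseline. A vigorous mutant can slow those neighbours, however, possibly by taking their T cell help. The gap between the populations then exaggerates how much the mutant has changed.

In yeast, DNA repair is scored as colonies from a cut plasmid relative to an intact one. An intact plasmid bearing telomere repeats can yield few or no colonies in Pif1-deficient cells, probably because it is poorly established or maintained. Repair then looks inflated or becomes incalculable. In both cases, the condition under test has reached the comparator.

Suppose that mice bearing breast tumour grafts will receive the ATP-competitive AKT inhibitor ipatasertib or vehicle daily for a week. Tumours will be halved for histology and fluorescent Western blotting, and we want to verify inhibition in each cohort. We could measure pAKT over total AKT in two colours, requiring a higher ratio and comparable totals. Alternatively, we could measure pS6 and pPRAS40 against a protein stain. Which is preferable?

The first option takes its comparator from the very process being disturbed, so movement in the baseline could pass for movement in the signal. Total AKT stands where the normal B cells and intact plasmid stood. If it declines, the ratio climbs without any extra pAKT, while the demand for comparable totals excludes responding tumours. Unlike the plasmid's failure, however, its decline would be part of the response of interest and worth recording.

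Choose the second option. Extended treatment with this drug class can lower total AKT in cultured cells, although whether it does so in these tumours needs checking. In a pilot, plot AKT and pAKT separately against the stain, and establish whether pAKT rises, as is usual, or falls. Fix limits before examining the histology. Accept cohorts with even loading and pS6 and pPRAS40 below vehicle, tolerating reduced total AKT without insisting on it.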